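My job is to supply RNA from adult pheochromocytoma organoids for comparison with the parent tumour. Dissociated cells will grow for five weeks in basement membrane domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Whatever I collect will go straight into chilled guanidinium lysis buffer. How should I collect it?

RNA decay is the obvious fear, but prompt lysis covers that. I am less sure about letting whatever I recover speak for everything that grew. Collection favours whatever is within its reach, and can leave a distinct population behind. An ethanol extraction of stained biofilms, for instance, can leave more dye in treated films than in controls, concealing a real increase.

If I simply lift out the dome, I may sequence the wrong structure. In these cultures organoids can arise outside the matrix from about day 14, while cells within it contract into a separate dense cluster. Similar markers mean that the mix-up might pass unnoticed.

I will therefore scan whole wells weekly and check spent medium at every feed. At harvest I will keep the medium, rinse organoids off the surrounding floor, and only then dissolve the dome. The cluster gets its own tube, and a final scan should show what I missed.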